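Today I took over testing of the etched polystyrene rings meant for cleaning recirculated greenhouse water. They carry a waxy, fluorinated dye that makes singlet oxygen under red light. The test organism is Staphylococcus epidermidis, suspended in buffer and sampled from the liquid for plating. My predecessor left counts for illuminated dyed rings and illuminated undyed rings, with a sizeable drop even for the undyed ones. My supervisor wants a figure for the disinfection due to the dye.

Taking one drop from the other would assume that cells stick equally to both kinds of ring. But they never touch etched polystyrene where dye covers it. A hydrophobic fluorinated layer can nearly eliminate that loss, and subtraction would then shortchange the dye. The missing measurement that matters most is dyed rings in the dark.

1. I will run dyed and undyed rings, each lit and dark, at least in triplicate, with the same roughness, packing, aeration, temperature and sampling times.

2. For every run, I will calculate L = log10(initial count / final count).

3. I will compare the undyed runs. Equal losses implicate the support, while extra loss under the lamp indicates light or heat damage.

4. Assuming independent losses, my estimate is [L(dyed, lit) − L(dyed, dark)] − [L(undyed, lit) − L(undyed, dark)]. If the dyed dark loss is negligible and the undyed runs agree, essentially all the reduction is photosensitized. I will report the undyed loss separately.

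5. If the dyed dark loss is substantial, or I need to exclude light-induced attachment, I will recover and plate attached cells and compare total survivors.

6. I will check that the rate is plausible. Singlet oxygen travels less than about 200 nm in water, so cells must come close, although they need not stay attached. With D around 5 × 10⁻¹³ m²/s, the diffusion length √(2Dt) is roughly 85 µm in two hours. Millimetre gaps could therefore make killing slow.

7. To look for leaching, I will soak dyed rings in buffer, remove them, and illuminate that buffer with uric acid as a singlet oxygen probe.

The evidence for reduced adhesion rests on liquid counts with one strain and one coating. Staphylococci might cling to this dye perfectly well, and my dark run will tell me.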